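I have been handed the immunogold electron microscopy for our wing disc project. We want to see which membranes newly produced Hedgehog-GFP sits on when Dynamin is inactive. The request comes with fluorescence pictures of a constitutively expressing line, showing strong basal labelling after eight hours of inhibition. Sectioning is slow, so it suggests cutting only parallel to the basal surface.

First I need discs whose expression starts with the block: Gal80ts plus shibire-ts, with Dynamin rescued in the source, moved from 18°C to 32°C for eight hours. The supplied pictures include older protein, so they cannot tell me where to cut. Freshly induced Hedgehog forms puncta that favour the apical side and lacks that basal accumulation. Basal sections could therefore look almost empty. I will section from lumen to base, with uninduced and constitutive controls. Since the bias is only qualitative, I will check sibling discs by fluorescence before trimming.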